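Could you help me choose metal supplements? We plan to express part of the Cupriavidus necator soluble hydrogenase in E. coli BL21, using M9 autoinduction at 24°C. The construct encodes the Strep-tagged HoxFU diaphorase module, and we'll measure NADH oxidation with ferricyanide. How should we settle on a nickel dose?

Choosing a cofactor supply for a foreign host can be awkward, because a dose that satisfies one system may leave another's active sites empty. Complete [NiFe]-hydrogenases show this: 1 µM nickel can suffice for the autoinduced soluble enzyme, while the IPTG-induced regulatory enzyme can gain up to 100 µM. Labs' results are mixed, for unknown reasons, so check that whole range if you ever make either.

For nickel supply to limit activity, though, the product must need nickel. That site is in HoxH, which you aren't expressing. HoxFU oxidises NADH using flavin and iron–sulfur clusters.

So treat it as an ordinary iron–sulfur flavoprotein. Supply 100 µM ferric ammonium citrate and 1 µM riboflavin, and go ahead without a nickel series.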